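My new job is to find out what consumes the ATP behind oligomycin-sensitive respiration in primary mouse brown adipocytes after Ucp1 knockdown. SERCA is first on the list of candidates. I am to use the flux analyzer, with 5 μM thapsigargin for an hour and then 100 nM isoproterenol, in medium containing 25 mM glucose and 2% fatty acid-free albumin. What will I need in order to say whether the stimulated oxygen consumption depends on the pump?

Above all, I must deliver thapsigargin from an injection port after the recording has started. In UCP1-knockout brown adipocytes, this dose in this medium pushes resting oxygen consumption up and leaves the isoproterenol peak undiminished. If my cells do likewise, pretreating in the incubator and subtracting the rate just before stimulation would give me a smaller response that I could mistake for inhibition. I don't know that knockdown cells behave like knockouts, so I need to watch their baseline myself.

On one plate, I'll read the resting rate, inject drug or vehicle, keep reading for the hour, and inject isoproterenol. That gives me three numbers per well: A before the drug, B just before the agonist, and C at the peak. I'll calculate both C − A and C − B and set each against vehicle. If only C − B is reduced, the baseline has moved and the peak has held.

Parallel wells will get FCCP, because two matching peaks might both be sitting at the cells' maximum capacity. Even with room to spare, a normal C − A won't clear SERCA. Thapsigargin might take away the pump's share while adding respiration by some other route.

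So I need two tests that don't use the drug. One set of cells gets Atp2a2 knockdown for 72 hours on top of the Ucp1 knockdown, and I'll confirm that SERCA2 expression drops. A separate set gets 20 μM BAPTA-AM for one hour, and I'll confirm that intracellular calcium is buffered. Another isoform could cover for SERCA2, so I'll interpret the two together.

If the drug leaves my baseline alone, either subtraction will do. If it lowers the peak, I'll rule out toxicity and seek independent confirmation. If the baseline climbs and the peak stays, I'll report both numbers and wait for the knockdown and chelation results. Should the response survive both, I'll move on to the next candidate ATP consumer.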